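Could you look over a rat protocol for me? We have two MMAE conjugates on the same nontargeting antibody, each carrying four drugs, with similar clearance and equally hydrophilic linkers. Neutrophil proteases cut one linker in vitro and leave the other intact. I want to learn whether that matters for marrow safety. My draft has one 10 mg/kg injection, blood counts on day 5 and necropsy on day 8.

Extend it to four doses. Early marrow injury appears mainly to follow hydrophobicity, which you have matched. Cleavage-related injury seems to accumulate, so one injection risks a false negative.

Give vehicle or either conjugate at 10 mg/kg intravenously on days 1, 8, 15 and 22. Count neutrophils and reticulocytes before dosing on days 8 and 22, then on day 29, when you also grade marrow histology. Make the late comparison between conjugates primary. Evidence for this schedule is thin, so check whether your own groups start alike and separate later.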